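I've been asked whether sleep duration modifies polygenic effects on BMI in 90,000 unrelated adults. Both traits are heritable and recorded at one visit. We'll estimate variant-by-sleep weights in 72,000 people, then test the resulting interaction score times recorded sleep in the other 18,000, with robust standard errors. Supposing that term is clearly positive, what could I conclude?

Overfitting is the standard worry, but nobody tested helps to estimate the weights. I'm less easy about multiplying by something the outcome may help determine. Whenever an outcome leaks into its own predictor, the two agree by construction.

Suppose BMI alters sleep, by an amount depending on a genetic value g. Sleep then contains g×BMI, the scan finds g's variants, and my product holds roughly g²×BMI. Its coefficient is pushed upward, and I'd announce that sleep modifies BMI genetics when the truth is the reverse. Robust errors change the uncertainty and leave that bias intact.

So the result would leave direction unresolved. I should run an additive scan of sleep in discovery, confirm that its polygenic score predicts sleep in the held-out set, and put that score in the product, since it carries no g×BMI. Recorded sleep stays as a main effect, alongside BMI's additive and interaction scores. Then I'll swap the traits, repeat both scans, and correct for two tests. Significance one way only would support that direction, provided the other test had reasonable power.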